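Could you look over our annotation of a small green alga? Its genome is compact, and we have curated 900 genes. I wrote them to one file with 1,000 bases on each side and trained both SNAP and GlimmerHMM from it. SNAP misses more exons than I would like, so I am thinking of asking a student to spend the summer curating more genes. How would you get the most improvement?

Both programs learned from the same 1,000-base flanks. That length can matter as much as gene count: it may cost SNAP up to about ten points of exon accuracy while GlimmerHMM barely changes. Evidence across genomes is thin, so check before curating more.

Set aside tuning genes and a test chromosome. Export the remaining genes with 250, 500 and 1,000 bases per side, adjusting coordinates, and train both programs on each version. Give each program the length with its best exon sensitivity and specificity on the tuning genes, then score the test chromosome once.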